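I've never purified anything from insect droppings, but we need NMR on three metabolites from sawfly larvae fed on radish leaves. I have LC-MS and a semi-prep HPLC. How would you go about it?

I'd use aqueous methanol extraction, solid-phase cleanup and semi-prep HPLC, aiming for 0.5 to 1 mg of each compound, or less with a cryoprobe.

1. Collect frass daily, remove leaf scraps, freeze it and freeze-dry it. Try 100 mg first to estimate yield, expecting to need 5 to 20 g. Run a leaf extract alongside to spot plant compounds.
2. Extract three times with 70 to 80% methanol at 10 mL per gram, then centrifuge. Avoid wetting with plain water, since residual myrosinase can destroy glucosinolates.
3. Evaporate the methanol below 35 °C and load onto a conditioned 5 to 10 g C18 cartridge. Elute with water, then 10, 25, 50 and 100% methanol. Check everything by LC-MS, including the flow-through.
4. Optimise the separation analytically, then scale to a 10 mm C18 column at about 4 mL/min. Start with 5 to 50% acetonitrile over 30 minutes with 0.1% formic acid, collecting timed fractions if UV absorption is weak.
5. Repurify mixed fractions on phenyl-hexyl. For unretained targets, use HILIC, or anion exchange for sulfates.
6. Freeze-dry promptly, dissolve in deuterated methanol or water, and acquire proton, COSY, HSQC and HMBC spectra.

Before committing the batch, leave a little of each fraction overnight, dry it and rerun it. If it changes, try omitting the acid.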